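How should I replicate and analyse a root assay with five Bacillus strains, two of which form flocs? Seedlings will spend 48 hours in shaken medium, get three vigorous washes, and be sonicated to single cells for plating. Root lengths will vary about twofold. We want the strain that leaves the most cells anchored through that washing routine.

**Best answer:** You're discarding a fraction before comparing samples, which misleads if that fraction holds some of what you want to measure. For instance, a harder spin can drop a mouse brain extract from first to last for amyloid aggregates, probably by removing loose plaque fragments. Likewise, washing can strip thick Bacillus biofilms and make good overall colonizers look ordinary.

However, your target is the cells that stay anchored through the washes. Anything that comes off falls outside that definition, so washed-root counts answer your question directly.

Use at least six seedlings per strain, each in its own well, and keep your three washes identical. Divide each root's total CFU by its length, take logarithms, and compare strain means with confidence intervals. Treat seedlings as the replicates, averaging any duplicate plates first, and choose the strain with the highest mean.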